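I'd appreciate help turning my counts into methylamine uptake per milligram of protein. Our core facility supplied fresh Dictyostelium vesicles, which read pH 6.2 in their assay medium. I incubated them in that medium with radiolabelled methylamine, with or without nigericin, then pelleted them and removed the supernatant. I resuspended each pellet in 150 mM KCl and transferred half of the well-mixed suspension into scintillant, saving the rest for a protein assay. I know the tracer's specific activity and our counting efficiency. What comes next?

These counts arise because neutral methylamine enters acidic vesicles, picks up a proton and becomes trapped. The amount in each tube was fixed when you removed the supernatant.

Salt matters before that separation. Isolating these vesicles above some 25 mM monovalent ions can produce clumps and a lasting loss of acidity, which is the reason for using low-salt HEPES/Tris with 210 mM sucrose. Your vesicles were acidic for the assay and met the KCl only afterwards. Any tracer they then released stayed in the suspension you counted, so the standard calculation applies.

First, subtract background and divide by counting efficiency to obtain disintegrations per minute. Next, divide by specific activity, expressed as disintegrations per minute per nanomole. Divide that amount by the milligrams of vesicle protein in the matching half, allowing for any carrier albumin. Finally, subtract the nigericin value to remove binding and carried-over medium.

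Should you ever want salt earlier in the procedure, test pH and clumping at matched osmolarity, since labs report differing outcomes. The present samples need no salt correction.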